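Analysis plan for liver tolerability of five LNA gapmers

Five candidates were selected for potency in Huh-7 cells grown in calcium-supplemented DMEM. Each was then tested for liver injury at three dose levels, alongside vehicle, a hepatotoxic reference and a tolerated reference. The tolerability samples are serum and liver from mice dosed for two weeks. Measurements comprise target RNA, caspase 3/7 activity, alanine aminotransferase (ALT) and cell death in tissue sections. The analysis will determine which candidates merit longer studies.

A toxicity readout reflects mitochondrial injury best when the cells depend on mitochondria for ATP. Hepatoma cultures in glucose can avoid that dependence and understate gapmer toxicity despite calcium-assisted delivery. For them, the remedy is a two- to five-day exposure in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂.

Here, every tolerability measurement comes from a dosed mouse, whose liver is already oxidative. The Huh-7 cultures supplied only potency data. No galactose experiment is needed to interpret these samples, and we will analyze them conventionally.

1. We will treat each animal as one observation, averaging its technical replicates.
2. We will subtract assay blanks, express caspase activity per unit of protein, and normalize target RNA to stable reference transcripts.
3. We will divide ALT, caspase and RNA values by their vehicle group means and report fold changes with confidence intervals at each dose.
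4. A pathologist unaware of treatment will score the sections for cell death and inflammation.
5. We will accept the study if vehicle animals are healthy and the two references separate on ALT and histology. Those groups will define the thresholds before candidates are unblinded.
6. We will flag any candidate with a dose-related ALT increase or treatment-related lesions. Caspase activity will serve as supporting evidence only, because it can be undetectable in an injured liver.
7. We will rank unflagged candidates by liver knockdown and advance the most active.

A candidate with normal ALT and histology will be reported as showing no liver injury at the doses and duration tested. That conclusion will apply to mice, and longer exposure and human-specific RNA off-targets will require separate assessment.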